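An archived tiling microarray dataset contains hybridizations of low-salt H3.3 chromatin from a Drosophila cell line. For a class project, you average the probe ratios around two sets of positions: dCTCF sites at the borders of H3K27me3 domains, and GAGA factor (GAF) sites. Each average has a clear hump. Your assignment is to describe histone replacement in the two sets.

**Do both humps indicate quicker replacement?**

No. Despite the genome-wide correlation, the relationship reverses at dCTCF borders, where metabolic labeling shows slower replacement than in adjacent chromatin. At GAF sites, both signals rise.

**What can you report about the borders from these arrays?**

Report H3.3 enrichment, adding that existing labeling data, limited to averages from one cell line, point to locally lower turnover.

**How would you settle the direction?**

Align new-histone labeling (CATCH-IT) from matching cells to each set. Compare hump with flanks, accounting for nucleosome density, and use GAF as the positive control.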